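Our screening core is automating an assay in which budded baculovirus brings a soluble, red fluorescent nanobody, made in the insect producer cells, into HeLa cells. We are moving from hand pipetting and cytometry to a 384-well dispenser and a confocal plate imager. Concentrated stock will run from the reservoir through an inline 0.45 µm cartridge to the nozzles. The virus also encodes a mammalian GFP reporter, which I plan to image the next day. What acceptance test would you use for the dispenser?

The customary test is to check next-day reporter expression, but that could approve a dispenser that delivers very little nanobody. Your cartridge filters concentrated virus, which can sharply reduce free protein delivery while largely sparing gene transfer.

Remove the cartridge and use sterile tubing. Do the 0.45 µm filtration on the clarified, dilute harvest before concentration, handle it aseptically thereafter, and culture some dispensed liquid for contaminants.

Next, divide one stock between the dispenser and a hand pipette. Titre both portions and dose replicate wells at equal transducing units per cell, below saturation. Wash and image intracellular red fluorescence at 4–8 hours, then image GFP at 24 hours. Accept the instrument only if both signals match the manual wells within your assay's tolerance. Reduced red with steady green reveals lost cargo. Reading the liquid's fluorescence will miss this, as escaped nanobody stays bright.

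No safe pore size or flow rate is known, so if the cartridge must stay, include it as a third condition and measure the penalty.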